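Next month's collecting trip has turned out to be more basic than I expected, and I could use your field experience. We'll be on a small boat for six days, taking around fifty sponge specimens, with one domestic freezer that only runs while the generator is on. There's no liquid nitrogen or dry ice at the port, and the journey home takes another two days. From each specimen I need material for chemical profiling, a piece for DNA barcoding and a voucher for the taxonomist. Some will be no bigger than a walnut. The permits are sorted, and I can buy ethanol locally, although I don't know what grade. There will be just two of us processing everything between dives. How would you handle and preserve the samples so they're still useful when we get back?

I'd preserve everything in ethanol and treat the freezer as a bonus, since repeated thawing damages unpreserved tissue.

1. Buy about 25 litres of undenatured 95 to 96% ethanol, checking it with an alcoholmeter. Bring salt-saturated DMSO/EDTA (DESS) for DNA in case it's unsuitable.
2. Photograph specimens underwater, bag them separately and process promptly with clean blades.
3. For DNA, put a 5 mm interior cube in ten volumes of ethanol.
4. Preserve a voucher wedge, including surface and interior, likewise. Replace the ethanol on both after 24 hours.
5. Cover the remainder, about two thirds of a small specimen, with three volumes of ethanol. Keep all this liquid, because it's your extract, and save a solvent blank.

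Store everything cool and dark. Before leaving, number leakproof containers, add pencil labels and arrange transport, since airlines restrict ethanol.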